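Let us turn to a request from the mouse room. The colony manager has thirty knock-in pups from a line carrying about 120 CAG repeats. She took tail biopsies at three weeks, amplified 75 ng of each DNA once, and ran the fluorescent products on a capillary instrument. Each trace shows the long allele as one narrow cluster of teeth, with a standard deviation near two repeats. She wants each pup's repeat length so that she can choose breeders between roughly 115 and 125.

The detail to notice is that each young tail gives one narrow cluster. A standard deviation near two repeats is the baseline width we expect at this length, and the teeth are ordinary PCR stutter.

When would a single reaction worry us? It would if we were locating small local peaks in the broad, expanded part of a trace, as in an older animal's brain. Each such peak draws on a small share of the templates, and possibly only a fraction of those amplify. Positions and heights can then change between reactions, so every animal needs independent PCRs.

Here, essentially all the long templates have about the same length. Whichever ones happen to amplify, they give about the same answer, and there are no minor populations to locate. A shift of one repeat would hardly affect her choice.

So she can use the traces she has. She should take the tallest tooth in each cluster, convert its size to repeat number with her usual calibration, and pick the pups within her range.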